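A biochemist would naturally assume that a protein-destroying complex works if it assembles and receives its activating modification. Yet a mild change in its cullin scaffold can pass both tests and leave the target undegraded, probably in part because the target is held too weakly. Evidence that parts have gathered says little about what they must do next.

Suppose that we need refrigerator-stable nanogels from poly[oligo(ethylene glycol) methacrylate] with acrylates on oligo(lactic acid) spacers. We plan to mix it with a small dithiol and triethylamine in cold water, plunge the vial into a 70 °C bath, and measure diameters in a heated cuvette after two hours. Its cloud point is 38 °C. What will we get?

The hot particle corresponds to the assembled complex, and crosslinking to the work still undone. Expect a pleasing diameter, and then a plain polymer solution in the refrigerator. Chains collapsing from water probably leave the reagents outside, whereas precipitating everything together from THF gives similarly small particles that survive cooling. Unlike the altered cullin, this polymer needs only a different route.

1. Measure acrylate content by NMR, and allow half a mole of dithiol per mole of acrylate.
2. Dissolve the polymer in THF at about 0.5 mg/mL, then add the dithiol and catalytic triethylamine.
3. Promptly drip this into three volumes of vigorously stirred deionized water at 70 °C. Hold for two hours, vented in a fume hood.
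4. Record size and scattering intensity hot, cold and reheated. Keep batches that swell and shrink again, and reject those whose scattering falls to background.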